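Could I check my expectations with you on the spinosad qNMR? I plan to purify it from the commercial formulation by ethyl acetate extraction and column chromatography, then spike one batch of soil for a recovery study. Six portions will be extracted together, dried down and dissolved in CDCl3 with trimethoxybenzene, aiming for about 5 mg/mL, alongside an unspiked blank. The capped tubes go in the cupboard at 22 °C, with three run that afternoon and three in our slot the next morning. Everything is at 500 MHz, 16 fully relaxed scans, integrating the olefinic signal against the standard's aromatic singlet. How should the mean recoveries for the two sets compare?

The only systematic difference between your sets is a night in the tube, so the question is what the solvent, glass and cap can do in that time.

Chloroform can develop acid and phosgene on exposure to light and air, and spinosad has an acid-sensitive linkage to its amino sugar. However, 5 mg/mL is about 7 mM, so losing 5% would mean converting roughly 0.35 mM. Reasonably fresh CDCl3 should contain much less acid than there is spinosad, whose tertiary amine will take it up. Hydrolysis also needs water and is slow under such mild conditions, while the cupboard prevents photolysis. Even losing the sugar would leave the olefinic protons in place. At most, I would expect small shifts near the dimethylamino group.

The standard deserves a thought too, because trimethoxybenzene's electron-rich ring can exchange its aromatic protons for deuterium in acid. That would shrink your reference and raise the apparent recovery. But CDCl3 itself is a very poor deuterium donor, and the amine neutralises trace DCl, so a change of several percent is implausible. The aromatic to methoxy ratio, which should remain 1:3, gives you a check where those peaks are clear.

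Finally, a little chloroform may escape past the cap. This concentrates analyte and standard equally, and neither will evaporate appreciably from a capped tube. Glass adsorption is negligible against milligrams of spinosad. Losses during extraction and drying, and any error in the purity of your spike, are shared by both sets.

The two mean recoveries should therefore agree within ordinary extraction and integration scatter, probably a few percentage points, with no systematic drop the next morning. With CDCl3 in good condition, your schedule is fine, and you can treat all six portions as one recovery set.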